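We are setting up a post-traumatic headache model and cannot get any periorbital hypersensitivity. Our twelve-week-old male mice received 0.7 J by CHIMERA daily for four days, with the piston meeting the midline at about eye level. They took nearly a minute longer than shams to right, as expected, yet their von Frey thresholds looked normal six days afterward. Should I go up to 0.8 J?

Raising the energy is the usual response, but it leaves the likeliest cause untouched. Eye level is several millimeters forward of bregma, and forward hits can delay righting just as much while leaving facial thresholds near sham. Stay at 0.7 J and ink the piston to locate contact. Then run sham, your current position and a bregma group as the positive control. Estimate the day-six difference between sites with a confidence interval. I expect a clear drop only at bregma, although support for this pattern is narrow enough that your pilot matters.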